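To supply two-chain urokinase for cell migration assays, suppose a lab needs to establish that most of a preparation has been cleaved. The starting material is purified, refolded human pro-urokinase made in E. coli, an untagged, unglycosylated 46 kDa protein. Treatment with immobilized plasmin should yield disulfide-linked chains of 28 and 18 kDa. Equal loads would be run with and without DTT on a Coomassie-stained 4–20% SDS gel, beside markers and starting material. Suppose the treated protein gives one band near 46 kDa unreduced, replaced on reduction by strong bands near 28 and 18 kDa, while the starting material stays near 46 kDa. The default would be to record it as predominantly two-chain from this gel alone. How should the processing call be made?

Plasmin activates pro-urokinase by cutting the Lys158–Ile159 bond, leaving the two chains joined by a disulfide. A correctly processed molecule should therefore stay near 46 kDa without DTT and separate into 28 and 18 kDa chains with it. An uncut molecule stays near 46 kDa in both lanes, so the reduced lane directly shows how much precursor remains.

Plasmin can also cut after Lys135, releasing the amino-terminal fragment and leaving low-molecular-weight urokinase. That would matter for migration assays, because the released fragment carries the receptor-binding domain. However, no disulfide holds it to the rest, so substantial cleavage there would give bands near 31 and 15 kDa without DTT. Your single unreduced 46 kDa band excludes that as a major fate.

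A cut two residues before the activation site would give an inactive two-chain form that looks the same on this gel. That cut is characteristic of thrombin, though, and you are treating purified bacterial protein with plasmin. The intact reduced starting material also shows that the preparation was not already substantially nicked.

Uncut protein might instead be hidden in disulfide-linked aggregates from refolding, but these would appear high in the unreduced lane and return to 46 kDa on reduction. You would see neither. Any protein left on the resin lowers the yield without changing what the gel says about the recovered material.

Cleavage during sample preparation is also a poor explanation. The plasmin is immobilized, and any leached trace acting on unfolded protein would be expected to cut at many lysines and arginines, rather than give nearly complete conversion to the two predicted chains.

At the readout, Coomassie staining varies somewhat between polypeptides, but you are comparing the same 46 kDa species at equal loads in the reduced treated and starting lanes. Its replacement by strong product bands is ample for a claim about most of the protein, since a half-uncut preparation would retain an obvious band. The gel does not measure specific activity, but the processing call does not depend on that.

Given that pattern, record the preparation as predominantly two-chain urokinase from this gel alone.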